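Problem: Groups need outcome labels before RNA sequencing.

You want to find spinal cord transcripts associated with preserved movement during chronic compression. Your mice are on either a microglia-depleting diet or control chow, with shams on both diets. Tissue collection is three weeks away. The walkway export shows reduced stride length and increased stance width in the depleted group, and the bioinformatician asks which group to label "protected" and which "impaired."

Risk: Labels taken from gait could be inverted. If depletion spares motor function but sensitizes the animals, they may walk protectively, and your "impairment" transcripts would really accompany pain or motor preservation.

Action: Get the following measurements before collecting tissue.

1. Assess mechanical and heat sensitivity in every group, using von Frey withdrawal counts and tail flick latencies alongside gait.
2. In the last week, train on a slow rotarod for 30 minutes on each of five days. Average three accelerating trials (3.5–35 rpm, 500 seconds maximum). Earlier exercise could conceivably treat the condition you are profiling.
3. Obtain endpoint swim speeds in 25–30°C water, where paws bear little weight. Discard stretches with pauses or wall contact.

Decision: Assign labels from rotarod and swimming relative to same-diet shams. Supply sensitivity and gait as separate variables. Call the depleted group impaired if its performance is also poorer. If it performs better and is hypersensitive, guarding is plausible. That causal link is not well established; test it with a non-sedating analgesic in mice not destined for sequencing.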